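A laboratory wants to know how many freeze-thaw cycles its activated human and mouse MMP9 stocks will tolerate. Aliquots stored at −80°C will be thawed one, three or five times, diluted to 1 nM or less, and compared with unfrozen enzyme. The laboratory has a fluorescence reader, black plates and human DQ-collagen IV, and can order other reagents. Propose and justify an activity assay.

Model answer: The design needs a readout that works for related enzymes from different animals. Cleavage by one does not establish cleavage by the other, and a loss of activity can be measured only if the undamaged enzyme gives a signal to lose.

The collagen in stock is tempting, because collagen IV is a textbook MMP9 substrate. At 1 nM, human MMP9 digests it reproducibly. Active mouse MMP9, however, reportedly gives no detectable digestion, a finding with limited support and no known mechanism. Even the unfrozen mouse control would probably read as blank, so the stock might be condemned and its stability would remain unmeasured.

The two enzymes should not be treated as interchangeable on human collagen IV. Order DQ-gelatin, which both cleave, and use it at 25 µg/ml for 30 minutes. Start at 0.25 nM human and 1 nM mouse enzyme, and use a dilution series to find where initial rate is proportional to concentration. Confirm that each unfrozen control clearly exceeds the no-enzyme blank. Then subtract the blank slope from every sample, and express each thawed aliquot's rate as a percentage of the unfrozen rate for its own species.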